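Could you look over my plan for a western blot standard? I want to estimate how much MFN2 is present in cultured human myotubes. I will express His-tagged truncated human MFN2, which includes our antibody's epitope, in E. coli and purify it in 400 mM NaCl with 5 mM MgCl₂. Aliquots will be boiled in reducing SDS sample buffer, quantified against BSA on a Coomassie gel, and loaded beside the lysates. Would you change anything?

Your buffers are fine for this purpose. Truncated human MFN2 made this way does carry bacterial GTP or GDP and is mostly dimeric. That matters when an experiment needs folded, empty monomer, as in a nucleotide titration or an assay of GTP-induced assembly. For those, you would use 1 M NaCl through lysis and Ni-NTA, dialyze overnight in 800 mM NaCl, and withhold magnesium until gel filtration.

You, however, will boil the protein in SDS before both measurements. This releases the nucleotide and separates the dimers, so the stain and the antibody meet the same unfolded chain whichever way it was purified.

1. Lyse the cells and run Ni-NTA in the buffers you proposed. Add gel filtration if contaminants or breakdown products crowd your band.
2. Boil several dilutions in reducing sample buffer and run them beside a BSA series. Quantify only the intact MFN2 band, within the linear range of the stain. Proteins differ somewhat in Coomassie binding, so report the concentration as relative to BSA.
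3. Freeze the stock in single-use aliquots so that every blot uses equivalent material.
4. Run a pilot blot to find loadings at which the standards bracket the myotube signal and nothing saturates. Check that both the shorter standard and the full-length cellular protein transfer well.
5. Include a standard series on every membrane, alongside known amounts of total lysate protein, and process all lanes together.
6. Plot signal against moles of standard, using the molecular mass of the tagged, truncated construct. Read the lysates from that curve and express them as moles of MFN2 per microgram of total protein.

Spend your effort on the calibration and transfer, and go ahead with the purification in 400 mM NaCl and 5 mM MgCl₂.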